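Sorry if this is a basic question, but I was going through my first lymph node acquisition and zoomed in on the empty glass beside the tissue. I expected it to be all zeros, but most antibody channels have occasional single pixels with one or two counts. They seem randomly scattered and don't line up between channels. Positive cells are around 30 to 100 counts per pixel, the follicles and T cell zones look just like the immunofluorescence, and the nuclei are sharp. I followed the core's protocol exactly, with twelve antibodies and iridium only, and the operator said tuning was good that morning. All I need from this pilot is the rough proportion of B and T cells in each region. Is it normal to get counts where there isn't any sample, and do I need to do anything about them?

Yes, that's normal, and you don't need to do anything about it. The detector counts individual ions, so a few stray ions and occasional detector noise register even over bare glass. Isolated pixels of one or two counts that don't line up between channels are just what that background looks like. Your positive cells, at 30 to 100 counts, are well clear of it.

Go ahead and segment on the iridium, expand the nuclei by about one pixel, and take the mean counts per cell, which makes those stray pixels negligible. Then outline the follicles and T cell zones and classify cells using your B and T markers, usually CD20 and CD3. Set thresholds using negative cells within the tissue, since they reflect staining background better than glass does, and overlay the calls on the image to check them.

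Expect some cells to look positive for both markers, because lymphocytes are so tightly packed that masks pick up their neighbors' membranes. For rough proportions, assign them to the marker that's stronger relative to its usual positive level, or report them as ambiguous.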